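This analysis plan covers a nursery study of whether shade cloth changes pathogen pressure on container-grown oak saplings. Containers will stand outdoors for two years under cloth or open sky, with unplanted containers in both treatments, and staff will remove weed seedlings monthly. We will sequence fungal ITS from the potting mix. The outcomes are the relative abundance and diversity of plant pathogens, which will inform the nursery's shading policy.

A plant pathogen label indicates that a genus typically attacks some plant, without showing that it attacks oak. Mosses and liverworts persist in weeded containers, and one of their parasites could create or conceal a shading effect. Absence from unplanted containers will not be taken as proof of an oak host, since saplings alter surface conditions.

Before interpreting either outcome, we will calculate each variant's contribution as its between-treatment difference in mean relative abundance divided by the guild's difference. If the guild difference is near zero, we will rank the raw differences. Leading contributors will have their identifications and host ranges reviewed.

Both outcomes will then be modelled with and without the dominant taxon and specialists on other hosts, and the estimates reported side by side. An effect that depends on one taxon will be attributed to that taxon. Only responses among plausible oak pathogens, dominant ones included, will inform policy.

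Because support for this concern is sparse and comes from grass pots, we will record moss, liverwort and weed cover in every container and sequence suspected hosts separately from oak.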